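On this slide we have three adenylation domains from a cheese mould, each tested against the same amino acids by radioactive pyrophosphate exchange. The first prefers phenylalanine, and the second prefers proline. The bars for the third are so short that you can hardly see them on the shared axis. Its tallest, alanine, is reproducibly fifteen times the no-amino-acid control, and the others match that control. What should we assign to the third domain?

Dismissing those short bars would cost you a perfectly good assignment. You should worry when nothing rises above background, because exchange depends on the reverse reaction and can miss an enzyme that only goes forwards. That is when you turn to hydroxylamine trapping. Here, though, alanine stands fifteenfold above the control. Label is reaching ATP, so the reaction plainly reverses, and a second screen is unnecessary. Subtract background, scale this domain to its own best substrate and provisionally assign alanine, just as you would for its neighbours.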